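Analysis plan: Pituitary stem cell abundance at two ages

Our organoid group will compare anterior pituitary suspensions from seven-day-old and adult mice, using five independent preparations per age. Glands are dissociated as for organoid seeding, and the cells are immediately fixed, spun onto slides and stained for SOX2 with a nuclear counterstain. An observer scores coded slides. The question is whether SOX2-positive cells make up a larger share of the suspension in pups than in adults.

We will calculate SOX2-positive nuclei ÷ total nuclei for each preparation and compare ages using Welch's t-test, reporting the mean difference and its 95% confidence interval.

Comparisons between these ages need an additional reduced-medium arm when the endpoint is organoid growth, because factor-rich adult medium inhibits neonatal outgrowth and masks the difference. Our cells are fixed immediately after dissociation, so growth medium has no opportunity to affect the measurement. The standard two-group analysis is therefore appropriate, with each preparation counted as one biological replicate.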